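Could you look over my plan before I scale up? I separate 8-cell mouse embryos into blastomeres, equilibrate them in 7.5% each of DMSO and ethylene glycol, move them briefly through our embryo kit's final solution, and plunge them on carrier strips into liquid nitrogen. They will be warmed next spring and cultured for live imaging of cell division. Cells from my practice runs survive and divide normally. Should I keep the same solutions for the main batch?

Yes, keep them. Embryo-strength cryoprotectant becomes a problem when single blastomeres are frozen on grids for electron tomography, where it dulls contrast and hinders particle alignment. There you would reduce it to about 2.33% of each agent.

Your cells will be warmed and grown, so electron contrast plays no part. That low dose is meant for blotted grids plunged into ethane and would risk lethal ice on your strips. Follow the kit's concentrations and timings, warm rapidly, dilute the cryoprotectant stepwise, and continue checking survival and division.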